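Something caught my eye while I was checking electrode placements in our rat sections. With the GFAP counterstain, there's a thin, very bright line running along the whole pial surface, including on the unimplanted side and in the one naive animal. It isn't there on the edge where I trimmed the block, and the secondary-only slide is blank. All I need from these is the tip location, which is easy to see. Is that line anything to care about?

No, that's almost certainly the glia limitans, the normal layer of astrocyte processes and endfeet just beneath the pia. It's rich in GFAP, so it shows up as a thin, bright line around the brain, often much brighter than the cortex underneath.

Your own observations cover the alternatives well. Its presence on the unimplanted side and in the naive rat means it doesn't depend on the implant. A staining edge artifact would be expected on the trimmed edge too, and the blank secondary-only slide argues against autofluorescence or nonspecific secondary binding. You don't need any further controls, and you can go ahead and record your tip locations.

If the line is throwing off your autoexposure, set the exposure on the area around the tip and let the surface saturate. Any GFAP sleeve around the track is the usual reaction to the electrode, and it's handy for following the track through neighboring sections to its deepest point.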